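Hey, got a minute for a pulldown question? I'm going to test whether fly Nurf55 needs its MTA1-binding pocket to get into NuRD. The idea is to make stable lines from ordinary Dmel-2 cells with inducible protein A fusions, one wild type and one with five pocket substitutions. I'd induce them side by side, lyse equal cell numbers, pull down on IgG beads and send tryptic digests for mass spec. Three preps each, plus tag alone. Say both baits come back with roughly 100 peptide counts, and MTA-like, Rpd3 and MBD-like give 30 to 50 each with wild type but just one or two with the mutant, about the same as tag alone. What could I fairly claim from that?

If this conclusion turned out wrong despite good controls, where would I look? I'd start with expression, since the fusions may be well above or below native Nurf55. But they are induced together and recovered in similar amounts, and tag alone brings down almost nothing. Peptide counts are coarse, yet a hidden twofold or threefold bait difference wouldn't plausibly take three partners from 30 to 50 counts down to background. Nor would overexpression readily invent a pocket-sensitive association with Nurf55's own known partners.

What the controls can't see is folding, because protein A would capture a misfolded mutant just as well. Five substitutions could do that, though changes in a surface pocket usually leave a propeller intact, and equal soluble recovery is mildly reassuring. I'd look in the same data for other Nurf55 partners, such as CAF-1 subunits. Their retention would support folding, although their loss would be ambiguous because some partners share that surface.

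I also remember that these cells still make native Nurf55, which competes for MTA-like. That, plus washing, could turn weakened binding into background recovery. It limits any claim of zero binding, but the pocket would still have to matter for the difference to appear.

So I'd claim that the pocket substitutions reduce Nurf55's stable association with NuRD to background, supporting a requirement for the MTA1-binding pocket in its incorporation in Dmel-2 cells. Losing Rpd3 and MBD-like too fits recruitment through MTA-like, though it doesn't show direct contacts or that NuRD itself falls apart.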